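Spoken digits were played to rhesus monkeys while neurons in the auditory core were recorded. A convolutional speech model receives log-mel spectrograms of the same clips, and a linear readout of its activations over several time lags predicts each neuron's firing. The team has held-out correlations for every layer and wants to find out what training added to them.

Write an early layer as h = f(Wx), where x is the input. Default initialization usually makes W small and full rank. If f is roughly linear over the resulting range and the layer is wide enough, a linear readout can approximately undo W. Hence the scores satisfy S(initialized) ≈ S(input).

Now fill W with permuted trained weights. These are typically larger and may push f into flat regions, where different sounds give the same output. No readout can recover the distinction, so S(permuted) can fall below S(input). Subtracting it would credit training with information that was available from the outset.

The quantity to estimate is therefore:

benefit = S(trained) − S(initialized).

Obtain the second score from several default-initialized models with unchanged preprocessing and no learned weights or normalization statistics. Test the approximation by running the same lagged regression on x. If early layers fall far short, examine them for saturation or silence. Report the benefit beside the better of cochleagram and log-mel baselines, judged on validation data.

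The saturation argument remains a hypothesis. Measuring S(initialized) − S(permuted) shows the actual penalty for these clips.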